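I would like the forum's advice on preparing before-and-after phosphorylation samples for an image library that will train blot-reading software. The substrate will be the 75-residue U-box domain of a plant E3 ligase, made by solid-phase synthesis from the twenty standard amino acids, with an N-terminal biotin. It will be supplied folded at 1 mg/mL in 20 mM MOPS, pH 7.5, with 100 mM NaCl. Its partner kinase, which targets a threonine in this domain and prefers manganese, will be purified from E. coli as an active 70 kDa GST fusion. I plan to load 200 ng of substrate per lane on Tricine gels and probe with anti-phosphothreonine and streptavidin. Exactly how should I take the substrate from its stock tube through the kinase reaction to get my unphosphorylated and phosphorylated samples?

The first concern is whether the stock is truly unphosphorylated. Chemical synthesis from standard amino acids introduces no phosphothreonine, so phosphatase treatment would add nothing. The domain is already folded, and its buffer contains neither chelator nor phosphate to remove manganese, so refolding and buffer exchange are also unnecessary.

Kinase autophosphorylation could give a misleading band, but the substrate is roughly 75 × 110 Da ≈ 8.3 kDa, far from 70 kDa on a Tricine gel. Even free GST, at 26 kDa, would run well clear.

ATP supply is unlikely to limit the reaction. At 0.1 g/L, the substrate is 0.1/8,300 ≈ 12 µM, so 500 µM ATP gives 500/12 ≈ 40-fold excess, ample even if consumption is several times greater than one ATP per domain.

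The usual paired reaction is therefore appropriate. On ice, prepare 90 µL containing 10 µL of substrate stock and 2 µg of kinase, formulated to give 20 mM MOPS pH 7.5, 50 mM NaCl, 5 mM MnCl₂ and 1 mM DTT at an eventual 100 µL. Split it into two 45 µL portions. Add 5 µL of neutralised 5 mM ATP to one for the phosphorylated sample, and 5 µL of water to the other for the unphosphorylated sample.

Incubate both at 30 °C for 60 minutes, an assumed adequate time since the kinase's rate is unstated. Stop each with 50 µL of 2× reducing Tricine sample buffer and heat at 85 °C for five minutes. Each tube holds 5,000 ng/100 µL = 50 ng/µL, so load 4 µL for 200 ng. Transfer to 0.2 µm PVDF and probe duplicate blots.

Similar streptavidin bands are very likely in both lanes, with substrate phosphothreonine signal expected only after ATP addition. The negative is essentially certain, while the positive's strength will depend on kinase turnover and antibody recognition.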